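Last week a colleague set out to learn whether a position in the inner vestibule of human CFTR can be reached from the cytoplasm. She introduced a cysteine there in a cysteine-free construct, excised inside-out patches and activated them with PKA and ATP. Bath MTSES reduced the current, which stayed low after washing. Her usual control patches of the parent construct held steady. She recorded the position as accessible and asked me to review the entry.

Her reading is sound, and the entry can stand.

A lasting change would be ambiguous in a construct such as C832A, which lacks one native cysteine but keeps the rest. That channel can respond without any engineered site. Cytoplasmic MTSES inhibits it strongly and irreversibly at just 50 µM, and MTSET raises its current two- to threefold with or without PKA. There, one would avoid MTSES and credit a new cysteine only with an MTSET response significantly above the parent's. Laboratories differ on these effects, so anyone using C832A should test it on their own rig.

Her construct, however, started with no cysteines. The only thiol on the channel is the one she introduced, and her steady controls agree with that. Inhibition that outlasts the wash can therefore be read in the ordinary way, as covalent modification of that position from the cytoplasmic side.

She should report the leak-subtracted current after washout as a fraction of the current before treatment, show the controls alongside it, and move on to the next position with the same reagent.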